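Anyone selecting enzymes inside liposomes would expect a charged product to stay behind its membrane, helping only the gene responsible for it to replicate. Nevertheless, inactive genes in nearby liposomes get copied too, probably because the product seeps out. They then pass for successes.

PET users meet a related problem when following cells loaded with radioactive metal. Dying cells shed it, the skeleton collects it, and scans exaggerate how many cells reached bone. In either field, the evidence can part company with its owner and still register.

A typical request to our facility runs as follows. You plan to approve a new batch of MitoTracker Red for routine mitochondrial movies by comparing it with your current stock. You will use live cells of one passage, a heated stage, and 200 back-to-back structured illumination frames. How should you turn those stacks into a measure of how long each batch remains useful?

A long exposure gives a label time to relocate, and any measurement that includes its destination will overstate persistence. Your mitochondria, damaged by light, are the counterpart of the dying cells, and the endoplasmic reticulum collects their dye as bone collects metal. Whole-cell intensity can hold up or initially climb, so the poorer batch could come first. PET users can have the loose label excreted, but you will need to separate it in the image.

We recommend this procedure:

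- Lightly smooth a duplicate stack and recalculate an Otsu mask for each frame, checking that it omits reticulum.
- On unfiltered data, measure the mask (M), whole cell (C), cytoplasm outside a slightly dilated mask (O), and background (B).
- Plot M − B and C − B, each normalised to frame one, and judge batches on the former.
- Separately report (O − B)/(M − B) and frames to 125% mitochondrial width.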